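A protein purified from endotoxin-free *E. coli* can leave cells that report on the endotoxin receptor TLR4 completely quiet, yet activate human immune cells. The culprits are probably bacterial lipoproteins, which use another receptor. The preparation passes because the test recognises stimulation by just one route. In general, a negative result excludes only those forms of an activity that the assay can convert into signal.

**Worked case**

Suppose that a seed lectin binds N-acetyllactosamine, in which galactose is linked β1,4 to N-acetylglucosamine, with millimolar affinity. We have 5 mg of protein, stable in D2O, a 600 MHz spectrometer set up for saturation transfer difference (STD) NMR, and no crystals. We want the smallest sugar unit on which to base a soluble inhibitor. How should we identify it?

The tempting approach is to keep whichever residues show STD signals. But STD, like the single-receptor test, admits evidence by one route: transfer to nonexchangeable protons within about 5 Å of protein protons. Hydroxyl hydrogen bonds, like the overlooked contaminants, can act without registering. Should only galactose appear, we might trim away a necessary residue.

A spectrum showing only the terminal sugar does not prove that sugar sufficient. In sialyllactose, the adjacent residue can be silent even at its linkage proton while contributing roughly 30% of the buried surface. For this lectin that is only a suspicion, which calls for a comparison of ligands.

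Test the parent, its β1,3 isomer and methyl β-galactoside under matched conditions, starting with 25–50 µM protein, 2 mM sugar and 2 s saturation at 285–288 K. Binding by all three means that galactose suffices, although affinities may differ. Binding by the parent alone implicates the neighbour and its linkage. Confirm by competition or an affinity measurement before choosing the inhibitor's core.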